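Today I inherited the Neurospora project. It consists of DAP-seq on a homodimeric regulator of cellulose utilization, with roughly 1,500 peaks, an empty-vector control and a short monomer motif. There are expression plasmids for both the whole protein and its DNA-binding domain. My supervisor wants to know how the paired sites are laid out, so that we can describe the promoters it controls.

My instinct is to search for the motif twice, but that assumes each subunit reads the same bases however close its partner sits. At gaps of around 0–1 bp, one half can change beyond recognition. I could overlook the main dimeric site, and one permitted mismatch probably would not save me. The evidence is from plant MYBs, with little thorough validation, so I have to find out whether it applies to this fungus.

I will still begin with pair counts by orientation and gap, holding monomer abundance constant in the background. Blanks at tight or overlapping spacings will remain open questions.

The real job is getting matrices that span the entire dimer with neither half prescribed. That calls for high-throughput SELEX on long random inserts. I will express the whole protein, as the isolated domain might space itself differently. Enriched seeds and their single-mismatch neighbors will supply the matrices, possibly several for one layout.

Could I manage with peaks alone? There are too few for ordinary discovery of long motifs. I could line up single matches in the same direction and build matrices from subsets sharing an enriched word at a fixed offset. That is untested, so I would set validation peaks aside first.

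Each candidate then gets scanned at p = 0.00001, with enrichment taken as peak hits over shuffled-peak hits. For an odd half, I will swap its informative bases in the matrix and rescan. I want a severalfold loss, since otherwise I may just be detecting the familiar half.

I will also score bound and unbound windows by best match, see whether adding each dimer raises the precision–recall area above the monomer's, and read through peaks with strong dimer but weak monomer scores. A flat result will not eliminate a conventional pair. Any borrowed matrix needs a simulation to see whether selection with a looser motif reproduces its enrichment.

My supervisor will get the enriched conventional layouts, the validated altered ones with their matrices, and gel shifts against a single-site probe.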